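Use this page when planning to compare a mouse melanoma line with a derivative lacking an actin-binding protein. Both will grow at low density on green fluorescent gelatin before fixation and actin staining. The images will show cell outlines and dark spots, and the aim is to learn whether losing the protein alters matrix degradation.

1. Match cell numbers and incubation times, and include a cell-free coverslip to estimate false spots.
2. Count spots beneath and outside cells separately. Distant spots can change far more, which under-cell scoring misses and pooling hides.
3. Report the percentage of cells degrading, underlying spots per degrading cell, and outside spots ÷ cell-free area (field minus thresholded cells).
4. Before proposing secretion, track cells on the same gelatin and test conditioned medium for protease, since distant spots might be footprints.
5. Report both compartments whenever distant spots exceed the blank.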